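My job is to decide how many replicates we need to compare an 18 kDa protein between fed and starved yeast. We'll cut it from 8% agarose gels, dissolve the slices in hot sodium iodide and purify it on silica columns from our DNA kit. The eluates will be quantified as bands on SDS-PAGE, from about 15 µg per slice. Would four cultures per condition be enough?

Hot, concentrated salt will wreck the protein's fold, but a band on a denaturing gel doesn't need one.

What I should think about is that I'm measuring only what a surface gives back, after a heating step. Material that changes while hot can be captured efficiently and then never released. Nothing turns up in the waste, so the loss is easy to miss, and repeating the procedure just repeats it.

For us that means protein left on the silica, probably because oxidation during melting crosslinks it. The bands will understate what was in the slices. If the retained share also varies between tubes, I'd mistake that for variation between cultures, and might miss a real effect of starvation. I can't choose a replicate number from such bands.

The recovery has to be fixed first, with reductant in the tube before it is heated, since supplying it only at elution leaves yields poor. Per volume of gel I'll add 10 volumes of 7.5 M NaI and 4 of 3.75 M NaCl, then fresh β-mercaptoethanol to 1%. A pH just below 5 should modestly help a protein this small to bind. After melting, loading and an absolute ethanol rinse, I'll elute with 0.1% SDS in 20 mM Tris, pH 8. Then I'll set the replicate number from the scatter among four pilot cultures, each reduced before melting.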